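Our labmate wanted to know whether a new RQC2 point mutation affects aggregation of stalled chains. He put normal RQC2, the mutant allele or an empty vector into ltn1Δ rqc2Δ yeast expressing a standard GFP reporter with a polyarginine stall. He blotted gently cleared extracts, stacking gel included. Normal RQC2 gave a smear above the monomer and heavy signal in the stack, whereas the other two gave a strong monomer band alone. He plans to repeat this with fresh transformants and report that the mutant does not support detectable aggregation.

Stalled chains give an aggregate signal only if they escape destruction, receive alanine-threonine (CAT) tails from Rqc2 and build up sufficiently. When Ltn1 is present, investigators remove the reporter's lysines to avoid ubiquitylation. That can create a misleading negative, because lysine-free GFP accumulates poorly and may carry tails without showing aggregates in plain extract. The remedy in such cells is a carrier that tolerates the substitutions, namely Protein A ZZ, stalled on a ribozyme-cleaved message.

Here LTN1 is deleted in every strain. The standard GFP therefore escapes Ltn1 with its lysines intact, and there is no lysine-free carrier to worry about. The lane with normal RQC2 also shows that this reporter can reveal aggregates under his conditions.

He should go ahead with the same construct and repeat the blot as planned. He should score the near-monomer smear and the stack signal separately, and check that the mutant Rqc2 is expressed, as for any new allele. If the pattern holds, his conclusion is sound.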